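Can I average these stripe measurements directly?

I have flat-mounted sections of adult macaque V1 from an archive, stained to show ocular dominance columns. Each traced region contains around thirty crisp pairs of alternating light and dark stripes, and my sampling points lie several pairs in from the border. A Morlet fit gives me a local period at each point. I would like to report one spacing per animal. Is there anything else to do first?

Yes, you can average them directly. A fitted period becomes suspect when a map is broad and nearly featureless, because the wavelet may then respond to the edge of the traced region. Such maps need comparing with a uniformly filled copy of the outline. Yours contain about thirty visible cycles and are sampled well inside the border, so the stripes themselves determine the fit, and that control would add little. With a search range that brackets one light-plus-dark pair, take each animal's mean local period and report the mean and spread across animals.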